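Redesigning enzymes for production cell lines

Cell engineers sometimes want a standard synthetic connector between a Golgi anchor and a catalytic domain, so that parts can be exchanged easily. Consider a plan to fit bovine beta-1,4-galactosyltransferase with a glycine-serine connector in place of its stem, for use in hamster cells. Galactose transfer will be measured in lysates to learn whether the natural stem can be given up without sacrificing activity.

Copying the stem's residue count seems the neutral choice, but it can cause a workable design to be abandoned. The established example is overexpressed human FUT8, in which a glycine-serine connector of equal count supports about half the normal activity per amount of enzyme. A connector roughly half as long supports full activity, and a minimal one supports very little. The best length for other enzymes has to be found by measurement.

The engineer therefore builds both equal-count and half-count versions and expresses them in knockout cells, with wild-type and empty-vector controls. Lysate activity from three independent transfections is divided by the quantity of enzyme, clipped species included.

An equal-count connector that performs near wild type is kept. If it does not, a clearly better short connector takes its place. Where both are poor, further lengths, other spacers or partial deletions come next. Any version that reproducibly equals wild type shows that activity in these conditions is possible without the natural stem, and that version should advance to stability and localization tests.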